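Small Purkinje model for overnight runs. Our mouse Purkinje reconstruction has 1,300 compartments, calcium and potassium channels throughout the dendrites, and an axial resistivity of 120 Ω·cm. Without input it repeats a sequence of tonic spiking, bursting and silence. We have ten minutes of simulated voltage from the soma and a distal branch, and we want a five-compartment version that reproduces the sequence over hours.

1. Collapse the dendrites to three cylinders, but expect the shortened tree to skip tonic spiking. More dendritic load is unlikely to help.
2. Restore separation by placing a cylinder with dendritic channels between the soma and the other three. Try 400 µm by 3 µm, a guess borrowed from one hand-tuned model.
3. Adjust its length at 120 Ω·cm, since resistivity changes the distance needed, and update area scaling each time. Immediate bursting calls for more length, whereas absent bursting calls for trying both directions.
4. Stop only when all three phases match the reconstruction's traces.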